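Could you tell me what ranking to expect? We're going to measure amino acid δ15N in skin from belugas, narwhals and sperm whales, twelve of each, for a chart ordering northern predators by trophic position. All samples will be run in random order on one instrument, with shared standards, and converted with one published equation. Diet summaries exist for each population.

Your randomised runs and shared standards should take care of instrument drift. However, you are asking one conversion to serve several kinds of animal. If each body turns food into signal a little differently, physiology gets reported as diet, and even the order can change.

So I can't promise a ranking. The usual glutamic acid equation can leave killer whales two levels short. The proline version, TP = 1 + (Pro − Phe − 3.1)/4.5, is believable in Norwegian killer whale skin, but agreement elsewhere is mixed. Sperm whales can read low, and belugas, on thin evidence and for unknown reasons, high. Your chart could reverse them.

Calculate the proline values, then check each species against its diet summary, expecting one plus the diet-weighted mean position of its prey. Discard estimates that miss badly, and build the chart from the documented diets. Keep isotope comparisons within one population's skin, and seek small differences there by clustering several amino acids together, since threonine is no dependable substitute.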